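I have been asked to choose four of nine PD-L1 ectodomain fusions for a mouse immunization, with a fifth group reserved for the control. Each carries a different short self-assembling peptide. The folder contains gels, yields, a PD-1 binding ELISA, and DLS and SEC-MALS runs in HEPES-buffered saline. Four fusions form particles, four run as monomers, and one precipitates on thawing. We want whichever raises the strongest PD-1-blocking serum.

Four particles for four slots is tempting. But light scattering describes a protein in dilute buffer, and a fusion that reads as monomer on both instruments can still immunize much better than plain antigen. Weak association in crowded tissue could explain that, or contact with antigen-presenting cells. Neither is established, but I clearly cannot justify a size minimum.

I'll therefore cut only for impurity, precipitation, insufficient yield or lost PD-1 binding. So far that removes one. I must also tell the purification team to save the monomer fractions.

Next I'll look for avidity. With PD-1 on an SPR chip, I'll inject each fusion and unfused PD-L1 at equal molarity, starting at 200 nM for two minutes, and watch dissociation for fifteen. I'll plot ln(R/R0) against time, R being the response and R0 its value as dissociation starts. Simple binding gives a slope of −koff. Any difference may be slight, so I need about six repeats to see the scatter. A shallower slope or stronger ELISA signal earns credit, while its absence excludes nothing.

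If we have spare mice, I'll put comparably dye-labeled fusion and unfused protein into opposite footpads and compare popliteal nodes within each animal. Imaging must run at least 72 hours, since a fusion that trails on day one can lead on day three.

Then I'll fill the slots using those hints, each peptide's record of assembly, and variety of peptide type, making sure apparent monomers get in. Ties go to small or shielded scaffolds, which tend to attract fewer antibodies themselves.

The mice will decide. The control gets unfused PD-L1 with identical boundaries, dose and adjuvant, and I'll measure blocking activity, PD-L1 titers and anti-scaffold titers. Dissociation and retention have little evidence behind them and no cutoffs, so I'll finish by checking whether either, or size, tracked the response.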